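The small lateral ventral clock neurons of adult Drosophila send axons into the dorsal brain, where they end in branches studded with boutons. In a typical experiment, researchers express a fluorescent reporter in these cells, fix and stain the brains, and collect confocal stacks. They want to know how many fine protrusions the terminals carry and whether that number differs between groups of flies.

A count taken straight from those stacks will be too low and may hide a real difference. The reason follows from how the image is made.

A living terminal has L thin filopodia. Fixation leaves a fraction r, probably because slender membrane structures are poorly stabilised. The fixed count is thus F = rL. Thicker branches persist, so a handsome arbor says nothing about r. Antibody amplification and super-resolution act after the loss and cannot undo it.

For two groups, the observed difference is r₁L₁ − r₂L₂. Equal losses shrink the true difference, and unequal losses can erase or create one. Since F alone cannot separate r from L, you must measure before fixation.

1. L may respond to temperature and to membrane-targeted reporters, so match temperature, reporter and copy number.
2. Terminals change through the day, so alternate groups within a narrow circadian window, using several days if necessary.
3. Handling can damage them, so dissect one brain at a time in physiological saline without pulling the dorsal surface. Omit fixative, detergent and mounting medium.
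4. Movement blurs thin processes, so immobilise the brain on poly-lysine glass, posterior surface towards the objective, with spacers beneath any coverslip.
5. Explants deteriorate, so image native fluorescence immediately, using fast, low-power stacks and a high-aperture water-immersion lens. Log the delay. Start with a 15-minute limit and refine it by watching pilot brains for beading, swelling or sustained count changes.
6. Score branches, boutons and filopodia separately and blind. Report filopodia per bouton and per terminal, with brains as replicates.
7. Check counts against delay and brightness. Confirm important shape differences with a cytosolic reporter, which may show filopodia poorly.

The evidence for loss comes from s-LNvs and does not cover every fixative. To test yours, image the same terminals before and after treatment and calculate r = F/L in every group. Even an unfixed explant may differ from the brain in an intact fly.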